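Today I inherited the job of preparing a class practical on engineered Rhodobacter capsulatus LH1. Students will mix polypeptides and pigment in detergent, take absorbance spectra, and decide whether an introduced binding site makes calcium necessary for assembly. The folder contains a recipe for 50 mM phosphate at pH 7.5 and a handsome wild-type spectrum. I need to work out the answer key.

I need ionic strength first, which is half the sum of molarity times charge squared over all ions. This phosphate gives about 0.12 M and also precipitates calcium. Delicate constructs can lose calcium-free assembly at half that, so I could end up teaching a false requirement. Wild type tolerates phosphate, so that spectrum cannot reassure me.

I will start near 0.02 M, using 50 mM Tris at pH 8.5 without added salt, and compare samples with and without 5 mM CaCl₂. Since the limits are poorly established, I will also try increasing NaCl before writing the key.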